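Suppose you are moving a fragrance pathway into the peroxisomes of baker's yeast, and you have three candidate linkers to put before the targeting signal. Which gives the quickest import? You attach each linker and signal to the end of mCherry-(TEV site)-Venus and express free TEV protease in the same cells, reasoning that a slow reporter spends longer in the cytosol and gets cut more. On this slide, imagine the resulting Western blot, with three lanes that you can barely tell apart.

Put those cells under a confocal microscope and find the mCherry. Once severed from the signal, it stays where it is. Red cytosol therefore means that cutting came first, and red dots mean that import did.

Why not trust the lanes? Pex5 delivers folded cargo along with whatever is clinging to it, and that probably includes the protease. Nobody needs to have lysed the cells badly for an imported reporter to show up as cut. This ride has not been shown directly, but similar lanes can mask something like a tenfold gap in import before cleavage.

So keep the reporter constant and sweep the protease across two orders of magnitude, adding a sample with none, where red should be punctate. Venus should be punctate throughout. Pick one level at which every linker gives measurable red in both places. Using Venus to mark peroxisomes, subtract background and divide mean peroxisomal red by mean cytosolic red. Call that B. Then f = Bv/(Bv + 1 − v) estimates the share imported first, with v, the peroxisomal volume fraction, near 0.0085. Take the linker with the largest f, and verify it on your actual enzyme.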